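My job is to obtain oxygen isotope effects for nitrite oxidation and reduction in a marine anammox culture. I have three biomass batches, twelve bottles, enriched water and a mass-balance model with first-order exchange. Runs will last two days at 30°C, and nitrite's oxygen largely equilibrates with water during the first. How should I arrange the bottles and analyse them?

Much of my signal will come from a process whose form I am simply assuming. Errors in such assumptions tend to reappear in the fitted quantities, often without spoiling the curves. Electrophysiologists get a tidy but exaggerated dye sensitivity when borrowed ion permeabilities shrink their calculated voltage range.

My exchange equation is the borrowed ingredient, and the isotope effects are what it could corrupt. Stronger labelling would probably increase the damage. On sparse evidence, heavy water makes reduction look more normal and oxidation more inverse, which I might mistake for biochemistry.

Real isotope effects are indifferent to the label, but fitted ones can drift when exchange is rapid, so I'll design for that test. Each batch gets one bottle each of unlabelled, +25, +55 and +110‰ water, with the middle levels separating trend from scatter. I'll fit all twelve independently and graph every parameter against water δ¹⁸O, the combined nitrate term included. I'll pool them only if no trend appears, and report any that does as model uncertainty.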